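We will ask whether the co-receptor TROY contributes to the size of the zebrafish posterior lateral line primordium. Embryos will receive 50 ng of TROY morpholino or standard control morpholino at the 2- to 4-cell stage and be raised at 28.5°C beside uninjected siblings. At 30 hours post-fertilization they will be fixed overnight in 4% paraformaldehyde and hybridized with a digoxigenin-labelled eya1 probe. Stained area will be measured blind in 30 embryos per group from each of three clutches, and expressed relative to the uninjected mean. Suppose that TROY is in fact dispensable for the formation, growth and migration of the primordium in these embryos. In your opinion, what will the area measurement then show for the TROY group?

Blind scoring, three clutches and uninjected siblings make the measurement sound, but the dose undermines its interpretation. Zebrafish embryos usually receive roughly 1 to 10 ng of morpholino. At 50 ng, off-target effects are likely, including p53-dependent cell death, a shortened body and developmental delay. The primordium is a small, proliferating group of placode-derived cells, so cell loss or slowed growth would readily reduce its eya1-stained area.

Giving the control group the same dose does not cancel this out. Much of the toxicity depends on sequence, and the standard control is comparatively well tolerated. Blinding and replication would simply record the artefact reliably.

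I would titrate down to the lowest dose that gives verified knockdown, match embryos by developmental stage, stain for apoptosis, and confirm any phenotype in a TROY mutant.

As designed, the TROY group will probably show a smaller stained area than both controls, by an amount that cannot be predicted. That reduction would reflect morpholino toxicity, even though the primordium does not need TROY.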